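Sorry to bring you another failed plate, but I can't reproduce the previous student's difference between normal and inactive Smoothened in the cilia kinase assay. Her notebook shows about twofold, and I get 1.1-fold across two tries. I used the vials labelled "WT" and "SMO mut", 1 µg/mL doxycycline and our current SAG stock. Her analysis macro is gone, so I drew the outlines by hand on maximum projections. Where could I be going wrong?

I'd first suspect that the normal SMO isn't being activated, which would make both lines look inactive. Compare WT with and without SAG in your existing data, if you have both. No response points to the first two causes below, while a response in both lines points to the third.

1. The SAG or cells are underperforming. Try fresh SAG at 100 to 200 nM, since micromolar doses can inhibit, on confluent cells starved for 24 hours. Gli1 qPCR will confirm activation independently of imaging.
2. Induction is off. Make fresh doxycycline, try 0, 10, 100 and 1000 ng/mL, and stain for ciliary SMO. Old lines can silence, and excess SMO can obscure differences.
3. The vials aren't what you think. "SMO mut" could be another mutant, including constitutively active SmoM2, so PCR and sequence the transgene from both lines. It also matters which inactive mutant she used. W622A/R632A/R633A and A635S both fail to induce Gli1, but the first can still lower a ciliary phospho-VASP PKA reporter, while A635S lowers it less. That may not hold in every system, so check Gli1 and the reporter side by side in your lines.
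4. Your analysis compresses the difference. Maximum projections bias background upward, and loose outlines dilute ciliary signal. Mask on the cilia marker, use a sum of the in-focus slices and subtract local background in each channel before taking ratios.

If her raw images survive, analyse them your way before plating anything. Getting 1.1-fold implicates the analysis, while twofold clears it. On the next plate, include forskolin to show that the reporter responds. If everything checks out, thaw her earliest vials and ask her for the macro and exact timings.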